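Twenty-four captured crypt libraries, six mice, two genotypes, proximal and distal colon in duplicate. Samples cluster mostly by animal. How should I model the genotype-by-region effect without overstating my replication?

Treat the mouse as the unit of replication, giving three per genotype if the groups are balanced. Clustering by animal is unsurprising, and the pairing helps you, because each mouse's baseline cancels out of its regional comparison.

Check that the duplicates agree, then sum their raw counts to give twelve samples, one per mouse and region. Even separate captures are subsamples of the same animal. Filter with filterByExpr, apply TMM normalisation, and use edgeR's quasi-likelihood fit with robust=TRUE.

Build the design with model.matrix(~ mouse), with mouse as a factor, and append two indicator columns, one for distal samples from controls and one for distal samples from mutants. The mutant column minus the control column is your interaction contrast. Leave out the genotype main effect, which is already absorbed by mouse and would make the design rank deficient. You will have eight coefficients and four residual degrees of freedom. In effect, you are comparing three distal-to-proximal log ratios with another three, while borrowing variance information across genes.

If you also want genotype differences within each region, use limma-voom on the same twelve samples with ~ genotype * region, and duplicateCorrelation blocked on mouse. That also copes better with a missing sample, although it assumes a common correlation across genes. I would keep all 24 libraries only if capture variability itself matters, using dream with random intercepts for mouse and mouse-by-region, and the Kenward-Roger adjustment.

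Before fitting, see whether the animal clusters track capture day, RNA quality, sex or cage, since no model can separate genotype from something completely confounded with it. Hoxb13, which is high distally, makes a handy check for swapped regions.

Report interaction log fold changes with FDR, and plot the top genes with a line joining each mouse's two regions to expose hits driven by one animal. Power will be modest, so if few genes pass, try a gene-set test such as camera on the same contrast.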